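A biochemist would naturally assume that RNase H removes every R-loop, a structure in which RNA pairs with DNA and displaces one strand. Yet some survive when that strand folds into a four-stranded shape, probably because the fold is so stable. Counting only what the enzyme removes shortchanges some sequences more than others.

Similarly, pooled antibodies can stain a free subunit of the HIV envelope protein strongly while missing the uncut precursor that contains it. Nobody knows why. The probable precursor band is then taken for a cut product, and cleavage is overstated.

These cases need not share a mechanism to share a pattern. Success with one form of a target is accepted as proof that all forms are seen.

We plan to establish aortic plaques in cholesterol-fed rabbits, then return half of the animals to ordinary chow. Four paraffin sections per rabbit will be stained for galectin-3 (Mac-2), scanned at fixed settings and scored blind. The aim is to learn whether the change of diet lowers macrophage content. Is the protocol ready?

Here too a total rests on one recognition event, so any form that escapes recognition will be scored as absent. The antibody corresponds to the enzyme, and macrophages without galectin-3 to the surviving R-loops or the unstained precursor. The analogy cannot tell us which group loses more. That is a fact about plaques: the positive share falls as they advance and rises after cholesterol withdrawal. Rabbits kept on cholesterol will be undercounted most, and a real benefit could vanish or appear reversed.

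Because galectin-3 marks only a variable subset of macrophages, the protocol needs a broader marker. Use RAM11 for the total in rabbits, as you would CD68 in mice. Co-stain for galectin-3 with a nuclear counterstain, and count across the entire plaque in all four sections. Judge the diet by the RAM11 result, and separately report each rabbit's double-positive cells as a fraction of its RAM11-positive cells.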